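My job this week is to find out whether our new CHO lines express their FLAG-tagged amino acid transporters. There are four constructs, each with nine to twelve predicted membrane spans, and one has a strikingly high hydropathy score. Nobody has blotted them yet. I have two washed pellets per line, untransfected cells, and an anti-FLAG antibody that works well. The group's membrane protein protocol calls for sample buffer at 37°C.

If I follow that protocol alone, I won't be able to trust an empty lane. Although 37°C sounds gentle, it can wipe out the signal from a particularly hydrophobic protein, presumably by aggregating it. Three good transporter bands and a perfect loading control would not settle the fourth. I want room-temperature lanes on the very first gel.

DNase I goes in before SDS, since I can't rely on heat to thin the lysates. Next I'll add an equal volume of unwarmed 2× Laemmli, ending at 2% SDS and 5% β-mercaptoethanol. Each lysate, including the untransfected one, gets divided straight away for about 45 minutes at either room temperature or 37°C. That makes ten equally loaded lanes, run in pairs, and I'll take a long exposure too.

The basis for this precaution is thin, so I won't assume cooler always wins. Each transporter gets whichever condition shows its specific band best. Only if both lanes are blank will I start on immunofluorescence, extraction, transfer, or the DNA and RNA.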